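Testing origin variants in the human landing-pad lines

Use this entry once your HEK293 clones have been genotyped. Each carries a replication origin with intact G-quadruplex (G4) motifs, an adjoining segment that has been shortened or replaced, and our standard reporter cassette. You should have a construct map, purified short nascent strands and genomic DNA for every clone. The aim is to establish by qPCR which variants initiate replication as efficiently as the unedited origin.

1. On each map, mark the 3′ end of the last required G4 as zero. Count downstream along the G-rich strand, where initiation is expected, and record the length L before the cassette.

2. Compare the lengths. If they are equal, one shared pair is suitable. Otherwise, that pair would sit nearer the motifs in shorter variants and could flatter them. Even kilobase-long strands give a peak, on which moving less than 200 bp can alter signal about twofold.

3. Choose one distance, D, that allows an insert-specific amplicon in every variant. About 330 bp is workable, although no optimum is known.

4. Centre each amplicon D − L bp into the cassette, matching distances within about 20 bp. With D at 330, lengths of 210 and 90 bp require midpoints 120 and 240 bp into the cassette. This step matters most, because it keeps position from being mistaken for strength.

5. Calibrate every pair on genomic DNA from the corresponding line, so that primer efficiency does not become a new bias.

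6. Divide by the signal from a strong endogenous origin in the same preparation, accounting for copy number, because strand recovery varies. Measure a site about 5 kb away to establish background.

7. Run each pair on every variant containing its target, in at least two independent clones, and plot enrichment against distance. Overlap suggests equal strength, while a consistent gap at several matched distances supports a real change. Do not substitute a twofold correction for this plot, since that figure has little evidence behind it and may not hold in human cells.

8. Inspect the shapes, because matching assumes that initiation stays anchored to the motifs. Do not rank shifted or broadened profiles from one amplicon. Replication timing can help reveal an active but diffuse origin, although promoter mutations can change timing while largely sparing nascent strand signal.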